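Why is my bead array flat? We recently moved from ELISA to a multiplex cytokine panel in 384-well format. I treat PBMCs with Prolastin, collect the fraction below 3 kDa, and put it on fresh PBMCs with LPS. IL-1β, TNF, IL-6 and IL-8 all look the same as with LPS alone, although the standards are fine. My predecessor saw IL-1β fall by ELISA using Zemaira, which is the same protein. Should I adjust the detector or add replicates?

Your array may well be right, because the change of product is enough to explain this. IL-1β suppression by these filtrates goes with a free thiol at Cys232 of antitrypsin. Zemaira has plenty, owing to a reducing step in purification. Prolastin has little, so expect a nearly flat result on any instrument. Recommendations based on ATP stimulation point the wrong way, since that response is inhibited by the oxidized form.

Exchange both products into one buffer and quantify thiols with a fluorescent probe. Subtract the buffer blank and divide by molar protein concentration to get thiols per molecule. Then prepare both filtrates from one donor's cells, using 4 mg/ml for 30 minutes in serum-free medium, and measure their thiols straight away. Stimulate recipients with 1 µg/ml LPS for six hours. Add control filtrates from untreated cells, oxidized protein and protein without cells.

Split the final supernatants between beads and ELISA. A product effect should appear on both, with TNF, IL-6 and IL-8 unchanged even for Zemaira. Repeat in several donors, because the supporting evidence is modest and causality is unproven.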